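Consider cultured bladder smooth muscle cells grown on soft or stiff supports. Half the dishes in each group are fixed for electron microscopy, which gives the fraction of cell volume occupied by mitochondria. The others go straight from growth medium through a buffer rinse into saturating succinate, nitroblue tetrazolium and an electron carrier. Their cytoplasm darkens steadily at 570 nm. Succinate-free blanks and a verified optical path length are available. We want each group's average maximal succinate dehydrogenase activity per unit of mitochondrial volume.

The signal arises when the enzyme oxidises succinate and the carrier passes electrons to tetrazolium, depositing coloured formazan. Darkening therefore reports whatever capacity the enzyme retains when the assay begins.

Prior MitoTracker Green loading can reduce that capacity despite washing and the carrier, which is why same-cell volume measurements call for matrix-targeted GFP. Here the assayed cells came straight from growth medium, and volume came from other dishes. No dye reached the enzyme, so the ordinary derivation applies.

By the Beer–Lambert law, optical density is OD = εcL, where c is formazan concentration, L is path length in centimetres and ε is 26,478 M⁻¹ cm⁻¹. Since ε and L are constant, dc/dt = (dOD/dt)/(εL).

Background reduction adds to the observed slope, so subtract it:

Rate = (slope with succinate − slope without succinate)/(εL).

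Slopes per minute give moles per litre per minute. If mitochondria occupy a fraction f of the cell, activity per mitochondrial volume is Rate/f. Divide each group's mean rate by its mean f and report the result as a population estimate.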